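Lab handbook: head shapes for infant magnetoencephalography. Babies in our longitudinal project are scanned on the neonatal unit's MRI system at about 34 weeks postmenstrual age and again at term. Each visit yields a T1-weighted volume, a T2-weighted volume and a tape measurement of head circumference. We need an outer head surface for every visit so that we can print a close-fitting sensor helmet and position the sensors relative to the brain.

1. Build the surface from T1 alone, starting with automatic thresholding. Giving FSL Betsurf the T2 as well can nearly double its mean error and more than double its 95th-percentile error, and neither visit is safe from this. Weak scalp contrast on T2 is a possible, untested explanation.

2. Before processing, set aside scans with cropped scalp or an outline distorted by motion or swelling, because the true edge is unavailable. Brain-focused scanning can cost you half your images through cropping.

3. Select the T1 threshold that maximises w0 × w1 × (m0 − m1)². Here w0 and w1 are the fractions of voxels below and above it, and m0 and m1 are their mean intensities. This separates head from background.

4. Fill the mask in the axial, coronal and sagittal planes so that dark tissue leaves no holes, and extract a boundary one voxel thick. Subtracting brain and cerebrospinal fluid from the filled head gives a combined skull and scalp layer.

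5. Run T1-only Betsurf for comparison. Expect similar average accuracy, but it can miss locally by around a centimetre.

6. Trace about three infants at each of four ages across your range. Have other raters repeat two scans, since their disagreement sets the error floor.

7. Measure nearest-boundary distances from manual to automatic surfaces and back, to catch both bulges and missing regions. Plot each infant's mean, 95th percentile and maximum against age.

8. Where means are similar, keep the method with the smallest tail errors. A mean below one voxel can conceal a dent that spoils a helmet. Admit T2 only if it demonstrably helps.

9. Compare model circumferences with the tape values. A correlation around 0.9 is attainable, but check for a constant offset too, which correlation cannot reveal.

These checks matter because the supporting evidence is thin, and tracing on T1 may favour T1 methods. This advice does not cover older children, the inner skull or separating skull from scalp.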